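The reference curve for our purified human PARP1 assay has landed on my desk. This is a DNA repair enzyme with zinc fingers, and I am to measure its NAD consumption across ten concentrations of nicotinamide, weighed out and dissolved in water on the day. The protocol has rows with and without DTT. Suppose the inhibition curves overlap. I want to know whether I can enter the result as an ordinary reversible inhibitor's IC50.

Zinc fingers and inhibition that ignores DTT remind me of the trouble with 2-thioxanthine and the glycosylase Fpg. That compound forms a disulfide in DMSO, and the disulfide oxidises the finger's cysteines and ejects zinc. Equimolar thiols slow the loss only modestly, so weak rescue there is no reason to dismiss oxidation.

That problem needs something in the inhibitor solution that can attack cysteines. What will be in mine? It will hold nicotinamide and water. Nicotinamide contains no sulfur, so it cannot form a disulfide, and it does not oxidise thiols under assay conditions. It is the enzyme's own reaction product and inhibits reversibly at the NAD site. However poorly DTT might protect a finger against an oxidant, I am supplying no oxidant for it to protect against. Overlapping curves are just what I should expect.

I will follow the protocol as written, take initial rates, normalise each row to its uninhibited control and fit the dose-response curve. The value goes into our records as nicotinamide's IC50 for reversible inhibition at the stated NAD concentration.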